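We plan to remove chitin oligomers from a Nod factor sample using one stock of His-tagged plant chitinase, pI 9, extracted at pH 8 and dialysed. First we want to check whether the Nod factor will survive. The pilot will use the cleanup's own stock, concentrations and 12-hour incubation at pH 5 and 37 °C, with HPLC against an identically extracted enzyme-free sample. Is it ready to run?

Best answer: Most people would worry about extraction losses being mistaken for digestion, but your identically extracted control accounts for those.

More interesting is that you are judging activity at just one setting, which can conceal what a candidate does elsewhere. Some gut bacterial isolates, for example, burst red cells poorly when harvested from dilute cultures but strongly from dense ones. Similarly, a basic chitinase can spare Nod factors under your conditions, yet cleave them if extracted at pH 7.5, immediately given glycerol, neutralised and assayed fresh at pH 7 without dialysis.

That misleads only when the conclusion reaches beyond the conditions tested. Your pilot reproduces the cleanup itself, so any activity hidden in one is equally absent from the other. Run it as written, and proceed if the oligomers disappear and the Nod factor remains.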